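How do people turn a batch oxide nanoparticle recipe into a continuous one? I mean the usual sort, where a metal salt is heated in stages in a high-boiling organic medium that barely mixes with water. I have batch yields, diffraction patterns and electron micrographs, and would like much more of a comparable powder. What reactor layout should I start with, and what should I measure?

A mixture that precipitates oxide tends to clog hot tubing when pumped alone, but water boiling alongside it can keep the passage open. The likely reason is that steam drives the organic droplets forward while they continue reacting. So add a water feed and resist the urge to pressurize, which may cancel the effect.

Ceria provides the starting recipe.

1. Prepare roughly 0.05 M dried cerium acetate in seven volumes of benzyl alcohol to three of oleylamine.
2. Send this at 2 mL/min into a room-temperature tee, with water entering at 1.5 mL/min. A peristaltic pump will do.
3. Follow the batch temperatures using 1 mm bore fluoropolymer tube, allowing 3 m each for 120 °C, 180 °C and cooling. You need not match the batch hold times.
4. Leave the end open, fastened inside a vented collector behind a hood shield.
5. Recover the yellow solid from the lower layer, under the emulsion, and rinse with ethanol and cyclohexane.
6. Measure transit with a tracer, then tune length by yield. The usual πr²L/Q, from inner radius, length and total flow, fails once vapor forms.
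7. Calculate recovery as oxide collected per minute divided by the product of cerium concentration, precursor flow and 172 g/mol. Get the oxide content by thermogravimetry, expecting around 80%. Compare successive timed samples for drift.
8. Check peak widths and micrographs against your batch control.

You can expect uniform, unagglomerated fluorite crystals with the batch shape at about twice the size, produced roughly twenty times faster than in a small batch.

Support is limited to this one chemistry at modest scale. Pressure swings, pressurized running and long-term fouling remain unexamined, so start with a short run and inspect the tube. Water-sensitive precursors, volatile or water-miscible solvents and tightly timed reactions may not suit it.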